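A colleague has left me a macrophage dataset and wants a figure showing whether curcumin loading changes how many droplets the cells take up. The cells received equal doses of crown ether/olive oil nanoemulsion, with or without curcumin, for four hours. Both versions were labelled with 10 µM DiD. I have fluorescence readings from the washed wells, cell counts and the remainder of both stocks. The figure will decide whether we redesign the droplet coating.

A quick plot of fluorescence per cell could report reduced uptake when the cells have simply swallowed dimmer droplets. Curcumin lowers DiD fluorescence when they share this carrier, even though their absorption peaks are over 200 nm apart. Equal dye therefore does not mean equal signal, and we could end up replacing a perfectly good coating.

The stocks come first. I'll resuspend them, check that oil, cosolvent and processing match, and measure triplicate twofold water dilutions from neat to 1:16 at 644/665 nm and fixed gain. I expect R = (loaded − blank)/(drug-free − blank) to fall below 1. If it does, each formulation gets its own calibration before I divide by cell number. A cellular signal ratio close to R could be explained by brightness alone.

That correction is provisional, since the dimming may change inside cells. Before recommending a redesign, I'll ask for a repeat with DiR, a close homologue that appears essentially unaffected by curcumin. Support for that choice is limited, so the DiR stocks must pass the same paired check.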